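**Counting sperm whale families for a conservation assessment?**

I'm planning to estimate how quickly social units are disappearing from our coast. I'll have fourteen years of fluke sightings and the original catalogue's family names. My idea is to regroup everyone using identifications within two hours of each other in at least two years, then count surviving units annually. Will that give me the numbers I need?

**Best answer:** Not by itself. That rule never counts time apart, so gradually merging families can become one unit years too early, hiding a drop in your count. This is known from one Eastern Caribbean population, so check yours.

Keep the original names. Each year, compare how often pairs are identified on the same day between and within families, excluding mother–calf pairs. A lasting gap could mean separation or incomplete photography, so first try one unit with labelled subsets, counting both ways. Where families steadily become near-constant companions, date the merger and report it separately from disappearances.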